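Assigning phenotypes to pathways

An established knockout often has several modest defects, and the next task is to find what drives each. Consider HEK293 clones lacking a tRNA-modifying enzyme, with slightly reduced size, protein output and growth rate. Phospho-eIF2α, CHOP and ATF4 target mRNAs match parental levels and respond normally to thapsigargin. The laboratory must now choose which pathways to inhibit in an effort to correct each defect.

Keep the integrated stress response among the candidates. Its usual markers can stay flat during persistent, mild activation, however well they detect thapsigargin, and dropping it now could discard a real cause.

Begin by establishing whether ATF4 translation is raised. Equip all lines with a red reporter governed by ATF4's upstream open reading frames and a GFP reference on a second, matching promoter. Collect flow data on four days, and express each median per-cell red/GFP ratio relative to that day's vehicle-treated parent. Look for a repeatable excess across clones that recedes both on restoring the enzyme and with the inhibitor ISRIB (initially 500 nM for 24 hours, then titrated). The assay has little validation and no accepted cutoff, so confirm that declining GFP does not account for the excess.

If activation holds up, culture parent and clones with ISRIB or vehicle for seven to nine days. Measure size, protein output and growth separately, testing a genotype-by-treatment interaction for each. Attribute a defect to the pathway only to the extent that ISRIB narrows the gap with the parent. One defect may recover while another persists, and those that persist justify testing other pathways.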